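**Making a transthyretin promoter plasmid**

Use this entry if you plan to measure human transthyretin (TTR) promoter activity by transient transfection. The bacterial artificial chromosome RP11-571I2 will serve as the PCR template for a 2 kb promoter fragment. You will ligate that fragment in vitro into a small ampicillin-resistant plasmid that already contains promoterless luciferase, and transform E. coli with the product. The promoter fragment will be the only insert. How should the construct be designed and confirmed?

The usual approach is to arrange inserted parts in the gene's own direction. Its flaw appears when an rpsL-kanamycin selection cassette temporarily replaces the TTR coding region within RP11-571I2. That same-direction design fails, while the reversed design gives stable E. coli clones, through a mechanism that is not understood.

Here RP11-571I2 is only a PCR template. No cassette is recombined into it, and there is no intermediate to maintain. The promoter also has to face luciferase to drive it, so the ordinary layout is correct.

1. **Choose two restriction enzymes with incompatible ends.** Each should cut once in the plasmid's cloning region ahead of luciferase, and neither should cut the promoter fragment. Different ends fix the direction of insertion.

2. **Add the sites to the primers.** Put the site farther from luciferase on the upstream primer and the nearer site on the downstream primer. Include a few extra 5′ bases so that the enzymes cut efficiently. End the fragment after the transcription start but before the TTR start codon, so translation begins at luciferase.

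3. **Amplify with a proofreading polymerase.** Copying errors could alter promoter activity. Confirm the product's size on a gel and purify it.

4. **Digest the fragment and plasmid, then purify both.** This removes the small end pieces that would compete during ligation.

5. **Ligate at about three insert molecules per plasmid molecule.** A modest excess of insert favors the desired product. Transform a standard cloning strain and select on ampicillin.

6. **Digest minipreps from several colonies and sequence a positive one.** The digest distinguishes inserts from empty plasmid, and sequencing confirms the promoter and both joins.

7. **Prepare transfection-grade DNA from the confirmed clone.** Clean DNA helps keep transfections consistent.

Build this single construct, with the TTR promoter reading into luciferase, and proceed to the assay.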